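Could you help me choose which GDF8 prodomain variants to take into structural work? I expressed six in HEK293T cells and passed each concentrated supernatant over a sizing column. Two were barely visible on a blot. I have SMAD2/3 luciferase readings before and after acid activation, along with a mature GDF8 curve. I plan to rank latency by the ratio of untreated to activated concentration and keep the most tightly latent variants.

Correct both concentrations before ranking. Acid can activate host material, inflating your denominator and making poor expressers look tightly latent. Such background can be silent beforehand and titrate normally.

Reassay below saturation with and without 100 nM GASP1, a selective GDF8/GDF11 antagonist, confirming that it silences comparable mature standard. Convert readings to concentrations, then use (unblocked − blocked) × dilution in your ratios.

The resistant activity should resemble identically purified, acid-treated empty-vector medium. Confirm GASP1-sensitive activation without acid on reporter cells expressing the protease TLL2, remembering that mutations may alter cleavage.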